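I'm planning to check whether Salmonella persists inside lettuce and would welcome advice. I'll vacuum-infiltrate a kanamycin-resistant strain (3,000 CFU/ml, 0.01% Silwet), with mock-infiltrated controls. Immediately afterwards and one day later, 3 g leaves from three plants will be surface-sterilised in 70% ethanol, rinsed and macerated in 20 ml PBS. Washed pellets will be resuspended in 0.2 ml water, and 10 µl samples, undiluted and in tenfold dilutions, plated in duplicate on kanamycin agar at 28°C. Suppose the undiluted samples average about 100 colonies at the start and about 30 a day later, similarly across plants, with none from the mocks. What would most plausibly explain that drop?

Vacuum infiltration floods the leaf's air spaces, and plating after surface sterilisation counts the internal bacteria still able to form colonies. Each 10 µl is a twentieth of your resuspended pellet, so 100 colonies represents about 2,000 CFU per sample, or 670 per gram. That fits an uptake of roughly 0.2 ml of inoculum per gram. Thirty colonies represents about 200 per gram.

Could such small numbers and volumes produce the difference by accident? Counting noise is roughly 10% at 100 colonies and 18% at 30, before averaging duplicates and plants. Pipetting adds a few percent, undiluted samples carry no serial dilution error, and both days share the same recovery steps. That is far too little to give a consistent threefold fall.

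The most plausible explanation is a real decline in culturable Salmonella inside the leaf, about 70% or half a log. As the infiltrated water clears, the cells face limited water and nutrients along with plant defences, so losses outpace growth. About 30% of the starting count persists at one day.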